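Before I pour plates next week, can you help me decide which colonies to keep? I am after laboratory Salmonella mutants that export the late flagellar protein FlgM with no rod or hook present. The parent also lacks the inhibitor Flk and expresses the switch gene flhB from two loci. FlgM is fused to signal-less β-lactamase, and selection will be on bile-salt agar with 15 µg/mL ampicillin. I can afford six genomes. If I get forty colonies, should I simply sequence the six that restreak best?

A colony can restreak perfectly on ampicillin without exporting anything through its flagellar apparatus. Your Salmonella parent gives rise to both secY mutants and flagellar pore mutants under this selection, and both have heritable resistance. The evidence points strongly, though not conclusively, to Sec transport of the fusion in the secY class. Choosing by vigor could spend much of your budget on them.

Keep a large and a small colony from each independent culture. Introduce a fliP deletion into a copy of each to close the flagellar export route, then patch originals and deletions on your selection agar. Shelve every isolate whose deletion derivative grows.

The isolates that turn sensitive are the ones you want. Map them, and look first in flhBAE and fliE–fliR when the reads arrive. Do not dismiss a change in fliP, fliQ or fliR as merely structural. In this background, such pore changes allow late export, and they need the hook-length ruler FliK even without a hook.

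Spend your six genomes on fliP-dependent isolates from different cultures.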